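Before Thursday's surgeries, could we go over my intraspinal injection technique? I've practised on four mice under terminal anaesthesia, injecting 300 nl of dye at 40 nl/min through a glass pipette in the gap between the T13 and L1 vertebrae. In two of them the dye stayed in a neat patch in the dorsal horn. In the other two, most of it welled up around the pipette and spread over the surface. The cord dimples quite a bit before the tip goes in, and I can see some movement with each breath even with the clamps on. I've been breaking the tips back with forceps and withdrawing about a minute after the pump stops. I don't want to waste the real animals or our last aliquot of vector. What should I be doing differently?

My best bet is that a blunt tip is pushing against intact dura, then tearing a track that lets the dye escape. Nick the dura just lateral to the midline with a 30G needle, keep it moist, and use a pipette bevelled to about 30 to 40 µm. If you have no beveller, trim tips under a microscope and reject jagged ones. You should see almost no dimpling.

Dimpling also leaves you shallower than the manipulator suggests. Zero on the undeformed surface, about 400 µm from the midline, and go down 300 µm, avoiding vessels.

Next, one minute is too short for the pressure to dissipate. Wait five, then withdraw slowly. Your volume and rate are reasonable.

Breathing movement widens the track, so clamp T12 and L1 firmly on cleaned bone, and lift the column slightly to take weight off the chest.

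Watch when the leak starts. Dye appearing during infusion points to the tip, depth or movement, whereas dye following the pipette out means you need to wait longer. If it persists, try 20 to 30 nl/min.

Before Thursday, aim for four consecutive clean injections, using both sides of practice animals, and section them to check depth. Otherwise, I'd postpone. On the day, confirm a tiny droplet forms before each insertion, since fine tips clog.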